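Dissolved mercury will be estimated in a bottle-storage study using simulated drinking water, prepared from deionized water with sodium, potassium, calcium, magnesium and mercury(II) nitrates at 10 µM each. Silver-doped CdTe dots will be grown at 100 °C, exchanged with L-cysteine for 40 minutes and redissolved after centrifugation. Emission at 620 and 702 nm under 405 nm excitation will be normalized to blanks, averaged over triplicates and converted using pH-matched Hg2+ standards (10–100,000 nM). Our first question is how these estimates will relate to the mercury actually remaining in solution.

Let's follow what the dots respond to. Mercury(II) binds very strongly to thiols and telluride surfaces, altering emission, and we translate that change using standards. The conversion works if mercury is equally available in samples and standards and nothing else contributes much signal.

Could the other metals bind the cysteine and pass for mercury? Copper or silver would worry us, but neither is in this water recipe. Sodium and potassium barely bind, while calcium and magnesium associate weakly with carboxylates and have little affinity for sulfur. They can aggregate dots at around millimolar levels, but together they supply only 20 µM. Their effect should be small even after most of the mercury has gone.

Could storage leave mercury dissolved but invisible? Nitrate is a weak ligand, and we have added no sulfide or organic matter. Hydrolysed mercury is readily captured by thiols, and the pH-matched standards share that chemistry. Mercury that sticks to the bottle or escapes after reduction has really left solution, so a lower reading would be correct. We should make the standards fresh, since they can suffer the same losses.

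We therefore expect the estimates to track the dissolved mercury(II) remaining, within calibration error. They should start near 10 µM and fall with any storage loss. Even a 99 percent loss leaves 100 nM, ten times the lowest standard before any assay dilution.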